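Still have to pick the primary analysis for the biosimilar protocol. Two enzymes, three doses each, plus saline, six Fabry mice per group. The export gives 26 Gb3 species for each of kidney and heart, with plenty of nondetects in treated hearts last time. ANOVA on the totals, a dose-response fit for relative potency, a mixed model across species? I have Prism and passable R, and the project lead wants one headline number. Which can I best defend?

Use relative potency from a parallel-line fit of log non-hydroxylated kidney Gb3 against log dose. It gives one number with a confidence interval and addresses similarity directly, which a nonsignificant ANOVA cannot.

- Prespecify the species summed, nondetect handling, parallelism check and equivalence margin for the 90% interval.
- Report mono-hydroxylated, di-hydroxylated and total kidney Gb3 separately. The hydroxylated forms tend to resist treatment, flattening the total's dose response and making enzymes look alike. Confirm this in your previous data.
- In R, fit log(nonhydroxylated) ~ enzyme + log(dose), excluding saline. Potency is exp(enzyme coefficient/slope), with a Fieller interval.
- Keep total heart Gb3 secondary, treating nondetects as censored, and the species mixed model exploratory.
- If the lines aren't parallel or the doses plateau, fall back on geometric mean ratios at each dose.

Before finalizing, simulate the design using last study's variance, because six per group may give an interval too wide for your margin.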